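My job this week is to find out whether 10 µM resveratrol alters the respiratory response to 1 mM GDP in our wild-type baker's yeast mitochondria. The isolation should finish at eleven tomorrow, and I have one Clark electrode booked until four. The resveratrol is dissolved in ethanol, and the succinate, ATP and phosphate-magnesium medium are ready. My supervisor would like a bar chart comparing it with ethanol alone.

The eleven o'clock trace must stay out of both bars. GDP may lift respiration about 2.3-fold on that run but only about 1.25-fold for the rest of the afternoon. In the ethanol bar, that run would make resveratrol look inhibitory, and in the other bar it would suggest activation. Randomizing would merely pick my error for me.

So I will run it untreated and give it its own panel. At about half past eleven, I will start ethanol traces, noting time since isolation and taking each rate after GDP minus its own baseline. Once two in a row agree within the electrode's usual scatter, I can begin blocks of ethanol, resveratrol, resveratrol, ethanol. Only those blocks go into the bars. The increment may be just 50 nmol O/min/mg, so the scatter will decide how many I need.

I will save time for a final ethanol trace. The plateau has only been described in one strain, and I want to see that ours lasts. If the small response worries me, adding 1 mM ADP afterward should bring respiration to about twice baseline.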